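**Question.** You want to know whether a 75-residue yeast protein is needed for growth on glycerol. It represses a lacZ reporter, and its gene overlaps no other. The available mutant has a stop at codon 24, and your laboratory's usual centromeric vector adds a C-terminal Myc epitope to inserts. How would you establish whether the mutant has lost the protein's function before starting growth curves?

**Model answer.** The convenient route, cloning the remnant into the usual vector, would put a large attachment on a small molecule. Such additions bring their own size and chemistry, and can change the very interactions being measured. Chemists meet this when they dye two peptides to watch them assemble into fibers: the apparent mixing can depend on which peptide carries which dye, probably because the dyes perturb each differently.

Myc would add ten residues to a remnant of 23. If that silenced a working peptide, I would accept the mutant as null and misread normal growth as showing that the protein is unnecessary. For this yeast protein that is only a suspicion, but about twenty residues of another inhibitor apparently work fully until tagged.

An inactive fusion thus can't establish a null, and another epitope wouldn't settle it. I would clone the exact nonsense allele, keeping its stop so that nothing is fused to the peptide. In a strain lacking the whole coding region, I would compare its repression with that of wild type, empty vector and an allele with every in-frame start removed. If it matches the start-free allele, repression is lost. If it represses, activity survives. I would run the glycerol curves with the true null included, and if only that strain grows poorly, test whether the untagged fragment rescues it.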